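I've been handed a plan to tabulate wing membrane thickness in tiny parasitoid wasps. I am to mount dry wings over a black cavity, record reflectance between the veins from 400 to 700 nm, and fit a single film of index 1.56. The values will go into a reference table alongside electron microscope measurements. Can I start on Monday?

Nothing here ties the inferred dimension to a directly measured one. A tidy model can match a curve beautifully while returning a consistently wrong parameter. If my fits run high, the table will show differences between species that are really differences between methods.

I have grounds to wonder. Butterfly scale laminae, also thin cuticle, can show peaks and troughs 40–80 nm redder than their sections imply, as if 20–25 nm thicker. Tilt and metal coating aren't the explanation, and none is established. Findings are mixed even for butterflies, so I can't borrow that correction for wasps.

Monday is for calibration, then. I'll take spectra at sites of several thicknesses, section those sites, and measure them edge-on. I'll fit a thickness offset, which may prove to be zero, and try it on wings left out of the fit before filling in the table.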